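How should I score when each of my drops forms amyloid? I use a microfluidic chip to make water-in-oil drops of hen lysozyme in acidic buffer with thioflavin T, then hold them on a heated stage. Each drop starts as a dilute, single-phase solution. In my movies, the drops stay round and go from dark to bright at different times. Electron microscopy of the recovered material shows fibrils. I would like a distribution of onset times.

Most people would time each drop's brightening, and here that is right. Brightness becomes misleading in protein condensates, which glow with thioflavin T from the outset, probably because they are viscous, and can look unchanged while amyloid forms. Those need a bulk fluorescence half-time backed by electron microscopy. Your drops hold dilute solution, so there is no dense phase to light up beforehand. Keep the exposure fixed, subtract background, and record when each drop rises and stays above a common threshold. Plot those times as the onset of detectable amyloid.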